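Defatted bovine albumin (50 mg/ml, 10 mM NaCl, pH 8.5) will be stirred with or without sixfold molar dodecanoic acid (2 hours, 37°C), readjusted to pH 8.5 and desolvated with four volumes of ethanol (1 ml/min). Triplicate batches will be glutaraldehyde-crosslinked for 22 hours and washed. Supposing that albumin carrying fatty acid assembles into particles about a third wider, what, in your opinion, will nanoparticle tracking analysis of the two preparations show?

The comparison depends on whether a size difference established during desolvation survives processing and can be resolved. Albumin at 50 mg/ml is about 0.75 mM, so the fatty acid is about 4.5 mM, a load that its binding sites can largely accommodate. Readjusting the pH is important, because adding the acid would otherwise reduce the protein's negative charge and enlarge the particles for that reason alone.

One might wonder about the few millimolar sodium introduced by that readjustment, since salt also favours larger particles. Any contribution would run in the same direction as the supposed effect, so it bears on the mechanism and would not hide the difference. Likewise, ethanol may extract some fatty acid, but losing a ligand that makes up under 2% of the mass would hardly shrink a particle that has already formed.

Both preparations receive the same crosslinking and washing, which should preserve their relative sizes. Desolvated albumin particles are typically around 100 to 200 nm across, comfortably within the range of tracking analysis. A diameter one third greater means diffusion about 25% slower, which is readily measured and should exceed the scatter among well-controlled triplicates.

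Tracking analysis should therefore show overlapping but clearly shifted distributions, with the dodecanoic acid particles about a third larger in mean hydrodynamic diameter, for example roughly 160 nm if the controls measure 120 nm.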